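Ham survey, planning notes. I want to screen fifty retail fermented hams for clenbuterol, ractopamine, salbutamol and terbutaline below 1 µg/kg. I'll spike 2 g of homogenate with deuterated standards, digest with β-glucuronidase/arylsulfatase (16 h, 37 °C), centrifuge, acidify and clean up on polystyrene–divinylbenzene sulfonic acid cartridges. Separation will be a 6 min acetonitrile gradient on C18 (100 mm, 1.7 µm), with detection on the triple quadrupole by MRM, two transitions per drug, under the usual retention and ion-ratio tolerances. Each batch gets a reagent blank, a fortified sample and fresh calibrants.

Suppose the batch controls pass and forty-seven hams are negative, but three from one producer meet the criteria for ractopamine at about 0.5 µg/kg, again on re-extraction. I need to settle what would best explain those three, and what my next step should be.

An MRM peak records material with the selected precursor mass, fragments and retention time. Fermented ham is rich in amines and small peptides that survive cation exchange, so a product peculiar to one producer's process could conceivably interfere. It would recur on re-extraction and be absent from reagent blanks.

To pass as ractopamine, however, it would have to share the precursor near m/z 302, give both fragments in the correct ratio and coelute within tolerance, with the deuterated standard marking the expected position. Common fermentation amines such as tyramine are far too light, and an unrelated peptide is unlikely to meet every condition. Without ractopamine, the expected picture would be no peak, a displaced peak or a failed ratio. Forty-seven negative hams also argue against a general matrix interference.

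Carryover or unlabelled drug in the internal standard is another possibility. The standard goes into every sample, though, so it would not single out three. Sporadic contamination is unlikely to select the same producer's hams twice while leaving blanks clean.

The best explanation is genuine ractopamine residue, probably from a shared supply of pork from treated pigs. About 0.5 µg/kg is plausible for that source. The next step is to report the three as positive by the method's criteria and trace the producer's lots and pork origin, sending retained portions to an official laboratory if enforcement may follow. The level is well below the Codex limit of 10 µg/kg for pig muscle, but matters where the drug is prohibited, as in the EU and China.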